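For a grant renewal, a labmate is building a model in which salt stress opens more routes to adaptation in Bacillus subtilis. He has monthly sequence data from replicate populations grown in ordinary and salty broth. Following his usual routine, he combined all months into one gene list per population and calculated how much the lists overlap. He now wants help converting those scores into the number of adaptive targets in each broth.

Check the scores before fitting anything. Mutations detected in just one month can lower Jaccard overlap (shared genes divided by all genes in a pair), and the model would read that as extra adaptive targets. Filtering by frequency or subtracting random overlap is no substitute for checking persistence.

He should identify mutations seen in at least two months within a population, collapse those to genes, and report the broth difference beside the original. If it dwindles and the lower-scoring broth loses more genes, passing variants probably caused it. The model should use the persistent sets, although persistence alone does not prove adaptation.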